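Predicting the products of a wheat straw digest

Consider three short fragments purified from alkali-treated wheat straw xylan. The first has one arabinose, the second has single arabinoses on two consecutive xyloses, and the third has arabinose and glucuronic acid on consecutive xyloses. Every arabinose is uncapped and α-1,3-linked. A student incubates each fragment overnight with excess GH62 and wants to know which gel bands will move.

Expect only the first to move. Linkage alone would predict three shifts, but arabinose or glucuronic acid on an adjoining xylose can protect an arabinose from even lengthy, generous GH62 treatment. GH51 should remove arabinose from all three.

Always inspect both neighbours before predicting cleavage. Then run separate GH62 and GH51 digests beside undigested material, using the first fragment to confirm activity. Cleavage by GH51 alone points to crowding. Results are not consistent across laboratories, so verify this pattern with your own enzymes before interpreting unknown fragments.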